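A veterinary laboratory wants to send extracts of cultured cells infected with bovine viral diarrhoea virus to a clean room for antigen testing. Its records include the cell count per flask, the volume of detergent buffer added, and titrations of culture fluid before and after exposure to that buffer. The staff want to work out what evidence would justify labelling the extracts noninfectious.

An inactivation measurement describes a reagent acting on one particular material. If culture fluid starts at titre T and falls below detection limit L, its surviving fraction f is below L/T, giving a log reduction of at least log10(T/L).

An extract contains F free and C cell-associated infectious units, so its survivors number S = fF + gC. The fluid titration contains no information about g, the cell-associated surviving fraction. Nor can harshness supply it: hantavirus-infected cells can stay infectious in unheated 1% SDS yet yield nothing detectable after milder 0.5% NP-40. That evidence is sparse and may not extend to cattle viruses.

S must therefore be tested directly. Treat infected cells at maximum load and minimum buffer volume, remove detergent by a process shown to retain this virus, culture for at least 7–9 days, and test the supernatant by immunostained infectivity assay. Saline-treated infected cells and spiked, processed uninfected lysate must both give growth. Since multiplication obscures the original S, score only presence or absence. Any positive treated replicate defeats the label, and release requires biosafety approval.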